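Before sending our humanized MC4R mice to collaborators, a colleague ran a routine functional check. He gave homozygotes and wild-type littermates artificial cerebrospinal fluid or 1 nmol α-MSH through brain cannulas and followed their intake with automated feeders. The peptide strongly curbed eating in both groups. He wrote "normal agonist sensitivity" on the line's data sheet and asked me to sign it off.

This check excludes a dead receptor, but a nanomole of α-MSH can make a weakened one look normal. He should repeat it near the minimum dose that dependably works in the littermates, alongside vehicle and fivefold more α-MSH as a positive control. I would try 40 and 200 pmol, confirming these tentative amounts in wild types first. The lower dose is essential, since even 200 pmol can conceal the defect. If knock-ins respond poorly there but recover at the higher dose, with a genotype-by-dose interaction to support it, the sheet should say "reduced sensitivity."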